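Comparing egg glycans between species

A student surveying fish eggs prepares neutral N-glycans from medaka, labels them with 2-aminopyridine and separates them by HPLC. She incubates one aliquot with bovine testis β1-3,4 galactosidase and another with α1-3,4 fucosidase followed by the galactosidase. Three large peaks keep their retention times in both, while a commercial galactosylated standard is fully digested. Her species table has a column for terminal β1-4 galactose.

An enzyme's response to a linkage depends on the sugar underneath. Zebrafish egg glycans can end in galactose linked β1-4 to another galactose. This cap resists the bovine enzyme and shields the antenna's fucose from the fucosidase, so both digests can miss it. An ordinary standard only tests galactose on GlcNAc. Whether medaka peaks behave likewise needs checking, so enter "resistant, unresolved." Look by LC-MS for hexoses beyond three core mannoses and one galactose per antenna, then establish their linkage with a β1-4-specific enzyme proven on the cap, or by NMR.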